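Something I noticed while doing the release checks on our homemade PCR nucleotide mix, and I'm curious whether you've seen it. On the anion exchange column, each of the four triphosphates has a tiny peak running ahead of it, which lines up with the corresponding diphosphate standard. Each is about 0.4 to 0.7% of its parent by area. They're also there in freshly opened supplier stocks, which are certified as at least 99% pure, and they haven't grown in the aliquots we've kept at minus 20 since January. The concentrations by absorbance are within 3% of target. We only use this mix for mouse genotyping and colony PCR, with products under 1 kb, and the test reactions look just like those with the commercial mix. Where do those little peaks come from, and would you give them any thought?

Those are almost certainly the diphosphates, and at 0.4 to 0.7% they're normal. A little carries through from manufacture, and a little forms when the terminal phosphate hydrolyses during shipping and handling. Finding them in fresh supplier stocks fits with that, and with a certificate of at least 99% purity.

They won't affect genotyping or colony PCR at that level. Your concentrations are on target, the peaks are stable and the reactions match the commercial mix, so I'd release the batch.

Keep storing it in small aliquots at minus 20, and save this chromatogram as your reference. I'd only look again if the diphosphates climbed to several percent or the reactions weakened, in which case just thaw a fresh aliquot.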